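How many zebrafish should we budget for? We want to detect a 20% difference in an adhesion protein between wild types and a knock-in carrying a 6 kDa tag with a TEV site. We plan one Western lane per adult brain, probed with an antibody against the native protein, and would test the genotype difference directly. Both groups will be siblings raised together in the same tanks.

Tank effects are the usual objection, but shared rearing answers it. Before counting fish, notice that your analyte has a different structure in each group. If that changes its detection, replication only makes a wrong answer more precise.

A comparably small tag smears the GluA2 receptor's band and makes normal abundance look significantly reduced. The cause is unknown and the evidence comes from one protein, so for yours it is only a suspicion. Still, a large cohort could certify a deficit that isn't there.

Budget two lanes per fish, and pilot the cleavage first. Extract without SDS, heating or cysteine-alkylating inhibitors, then incubate each lysate, including wild types, with and without TEV. Complete digestion should remove the tag signal, leave one band near the wild-type position, and leave the wild-type signal unchanged. Choose your sample size from the fish-to-fish variation in those cleaved lanes, and base the final abundance ratio on cleaved samples too.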